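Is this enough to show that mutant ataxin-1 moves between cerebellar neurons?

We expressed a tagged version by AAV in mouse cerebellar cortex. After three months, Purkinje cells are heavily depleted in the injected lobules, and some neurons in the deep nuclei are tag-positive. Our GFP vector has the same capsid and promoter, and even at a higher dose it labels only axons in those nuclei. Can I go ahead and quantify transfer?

Not yet. When the expressing projection dies, a leading explanation is that its terminals release vector and the target neurons become transduced. Your GFP animals had intact Purkinje axons, so their clean nuclei do nothing to favor protein transfer. Extra GFP vector does not reproduce the damage.

The most useful addition is GFP vector co-injected with your toxic ataxin-1 dose. Compare it with GFP alone at equal total particles, and with toxic and subtoxic ataxin-1 alone, holding capsid, promoter and timing fixed. Confirm damage with calbindin staining of terminals and with Purkinje survival, calculated as 100 × injected-side count / uninjected-side count.

Green deep nuclear neurons that appear only with degeneration point to nonspecific spread. Ataxin-1 without GFP, given degeneration and sensitive staining, argues for protein transfer.

Vector release has only indirect evidence behind it, so check for transgene RNA in situ and vector genomes in isolated target neurons. Homogenates would include Purkinje axons.

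Until then, say that the neurons contained ataxin-1 following Purkinje cell loss, and that protein and vector transfer remain indistinguishable.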